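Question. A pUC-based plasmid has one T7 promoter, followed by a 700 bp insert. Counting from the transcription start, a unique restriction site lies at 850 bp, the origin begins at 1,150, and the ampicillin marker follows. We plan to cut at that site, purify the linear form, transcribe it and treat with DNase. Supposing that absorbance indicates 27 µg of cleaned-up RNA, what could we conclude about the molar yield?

Model answer. Uncut circles would give overlong RNA, but the linear form is purified first.

More interesting is that the transcript extends into vector. DNA included for another purpose can carry unlabelled signals, and a pUC origin can stop roughly half of the T7 polymerases crossing it, probably through a terminator-like sequence. Converting mass to moles with a single length would then be wrong.

However, the enzyme has to enter the origin to stop there. This template ends 300 bp earlier, and cutting leaves the origin behind the promoter on the linear molecule. With the origin outside the transcribed region, the ordinary calculation applies: 850 nucleotides at about 320 g/mol each make 27 µg roughly 100 pmol of run-off RNA.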